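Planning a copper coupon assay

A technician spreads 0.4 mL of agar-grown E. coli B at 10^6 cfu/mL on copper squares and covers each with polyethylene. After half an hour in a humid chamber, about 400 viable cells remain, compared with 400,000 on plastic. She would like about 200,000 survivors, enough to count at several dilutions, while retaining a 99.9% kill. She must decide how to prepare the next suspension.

Wet metallic copper tends to kill about the same fraction of E. coli whether the suspension holds 10^5 or 10^9 cfu/mL. A budget of released copper against cellular binding capacity suggests otherwise, and can wrongly forecast that a three-log kill will shrink to less than one. Continual ion release and contact killing may explain the difference, although this is untested. In practice, density sets the survivor count and time sets the reduction.

Begin by fixing the pre-culture. Broth is a convenient source of extra cells, but liquid-grown cells are less susceptible, so the technician should harvest more agar plates. Every suspension is made in 1/500 nutrient broth.

Next, calculate R = log10(control count / copper count), using inert coupons incubated equally long. The required density is the survivor target multiplied by 10^R and divided by the film volume. Here, 200,000 × 1,000 / 0.4 gives 5 × 10^8 cfu/mL.

This prediction needs checking, because it rests on little evidence and findings differ between laboratories. Expose low, intermediate and high densities in one session, with at least three independent cultures. Fit R against log10 density and ask whether the slope's confidence interval rules out a meaningful change. Record coupons with no survivors as lower bounds on R. Earlier sessions make poor comparators, since their means can differ by about a log.

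Should another R be needed, run a time course on fresh, identically treated coupons. For three logs with liquid-grown cells, 30 to 90 minutes is a reasonable window to explore.

Finally, confirm that killing ends at recovery. A small inoculum should survive equally in saline, fresh recovery medium and medium previously incubated with copper. Full-strength nutrient broth is a good first choice.

Declare the higher density as a modification of ISO 22196. Other organisms, dry assays, copper salts and exhaustible coatings each need their own validation.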